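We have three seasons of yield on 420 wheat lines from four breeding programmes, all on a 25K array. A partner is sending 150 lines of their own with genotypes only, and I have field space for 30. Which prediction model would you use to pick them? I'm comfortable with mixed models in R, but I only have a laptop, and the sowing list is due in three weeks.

I'd use GBLUP, fitted in rrBLUP or sommer. It runs in seconds to minutes on a laptop, and Bayesian or machine learning models rarely beat it for yield with 420 lines.

First calculate line BLUEs across seasons, adjusting for trial design. Merge the genotypes, confirming that the partner's allele coding matches yours, and drop markers with over 10 to 20% missing calls or minor allele frequency below 5%. Build one relationship matrix for all 570 lines and predict the 150, weighting the BLUEs if replication is very uneven. Start with the intercept as the only fixed effect, since programme effects can absorb useful genetic signal and PC slopes can extrapolate badly to new material.

Relatedness will matter more than model choice, so plot the partner's lines on a PCA with yours. Then validate by leaving out one whole programme at a time, calculating the correlation within each. Random folds will flatter you, because they share close relatives and reward differences between programme means. Programme effects and PCs don't always hurt, so check with and without them here. A Gaussian kernel is worth an afternoon, but switch only if it wins consistently in that test.

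If validation gives about 0.3 or better, sow the top 24 or so, limiting close relatives, plus six that cover diversity you lack. If it is near zero, or their lines sit well outside yours, take the best few from each genetic cluster. Ask the partner now for pedigrees, growth habit and maturity, so you don't waste plots on unadapted lines, and sow alongside your usual checks.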